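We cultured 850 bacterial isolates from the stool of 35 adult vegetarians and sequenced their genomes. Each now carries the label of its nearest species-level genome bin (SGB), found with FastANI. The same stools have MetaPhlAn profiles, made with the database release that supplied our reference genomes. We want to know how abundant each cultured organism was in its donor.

A profile arises from reads matching marker genes, whereas FastANI compares whole genomes. An organism can sit nearest one SGB yet carry another's markers, even within one release. Relatives share genes, so an entire bin can inherit false zeros or another bin's abundances.

The joining label must therefore be checked through MetaPhlAn itself. Simulate reads separately from several genomes in every bin, including strong matches, and profile them exactly like the stools. Relabel bins that consistently return another SGB, and test every member where results are mixed. Profile genomes failing the similarity cutoff too, adopting any dominant label.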